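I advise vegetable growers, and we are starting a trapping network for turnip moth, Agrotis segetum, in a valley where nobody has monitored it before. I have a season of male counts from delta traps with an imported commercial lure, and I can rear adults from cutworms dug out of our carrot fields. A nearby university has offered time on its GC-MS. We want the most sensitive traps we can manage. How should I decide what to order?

A pheromone trap count reflects both how many insects are present and how well the bait matches their signal. That signal varies geographically in turnip moth, so an imported lure may catch few males even where they are plentiful. Comparing brands will not help if they all copy the same distant population.

Rear local females, collect their pheromone during calling, and have the university measure its components and proportions. Order a blend that matches. If a standard ingredient is scarce or absent in your females, include otherwise identical blends with and without it, however essential it is reputed to be.

Compare these with your current lure in about ten randomized complete blocks, using identical traps and dispensers spaced widely enough to avoid interference. Confirm species and total the males per trap. Fit a Poisson model, count ~ lure + (1 | block), check overdispersion, and follow a likelihood ratio test with Tukey contrasts.

I cannot predict the gain in your valley. The imported lure may prove adequate, so wait for this comparison before buying in quantity.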